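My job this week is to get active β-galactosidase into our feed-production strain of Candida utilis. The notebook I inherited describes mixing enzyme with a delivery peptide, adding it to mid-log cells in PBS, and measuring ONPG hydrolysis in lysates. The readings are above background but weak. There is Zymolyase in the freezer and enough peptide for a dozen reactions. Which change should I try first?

These readings arise from enzyme that entered the cells plus enzyme stuck outside them. Weak signal makes the Zymolyase tempting, but Xfect peptide carries this large tetramer into intact yeast about as well as into spheroplasts. Digestion would mostly buy me fragile cells.

Buffer deserves my first reactions, followed by culture age. Early-log cells in MES may double or triple the activity. That expectation rests on one strain, so I will try MES and PBS at both early and mid-log phase.

For the favored condition, I will harvest from YPD below OD600 1 and wash into salt-free 10 mM MES, pH 6.0, at 4 × 10⁷ cells per mL. I will complex 4–5 µg of enzyme with Xfect for 30 minutes at room temperature, incubate it with cells for an hour, and wash with PBS.

Before lysis, I will remove surface enzyme with 1% trypsin for five minutes at 37°C and wash again. Activity is OD420/(minutes × assay mL × OD600), converted with a standard curve. I also need a peptide-free control and free enzyme assayed in both buffers.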